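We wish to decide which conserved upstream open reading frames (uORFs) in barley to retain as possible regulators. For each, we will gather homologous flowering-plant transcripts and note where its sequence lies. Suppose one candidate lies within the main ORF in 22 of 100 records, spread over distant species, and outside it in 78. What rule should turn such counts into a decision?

Each record is a transcript model that shows the sequence either fused to the main ORF or separate from it. Call the counts F and S, and let N = F + S.

Assume, purely for this derivation, that a family's records are independently fused with probability p. The expected F is then Np, and the chance of at least one fusion is 1 − (1 − p)^N. Both rise with N. A rule that rejects on the presence or number of fusions therefore eventually rejects any well-sampled family with p above zero.

Real regulators can have p well above zero: the S-adenosylmethionine decarboxylase uORF is fused in about one record in four. Dividing by N removes the dependence on sampling depth, giving r = F / (F + S), for which we require N ≥ 10. This describes database records and does not measure transcript abundance.

To retain that family, the cutoff must exceed a quarter. Keeping r < 0.3 works in practice, though it is not established as the best choice. Suspected fragments also reach values near a quarter, so passing cannot establish regulation.

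Here r = 0.22, with widespread fusions. We retain the candidate and class it as unresolved.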